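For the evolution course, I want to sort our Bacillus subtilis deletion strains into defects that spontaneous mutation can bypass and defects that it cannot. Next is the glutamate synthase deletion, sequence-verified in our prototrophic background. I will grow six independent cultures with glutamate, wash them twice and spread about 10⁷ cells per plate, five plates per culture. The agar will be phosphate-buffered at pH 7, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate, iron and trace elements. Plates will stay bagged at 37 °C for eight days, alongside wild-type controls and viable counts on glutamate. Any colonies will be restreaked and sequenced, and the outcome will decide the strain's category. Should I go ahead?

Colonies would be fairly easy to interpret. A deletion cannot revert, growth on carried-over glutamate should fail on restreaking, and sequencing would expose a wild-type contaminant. Empty plates would be harder to read. Would a medium that suits the normal pathway also support a makeshift replacement? The wild type spends ATP to capture ammonium efficiently. A suppressor would probably rely on a degradative enzyme running backwards, such as aspartase, and that reaction may need much more ammonium to carry a useful flux. I can't tell whether 25 mM ammonium sulphate is enough, and healthy wild-type controls won't tell me. Suppressors could be present on every plate without forming colonies.

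I'll therefore make ammonium a variable before classifying the strain. Each of the six washed cultures will go onto agar containing 25, 75 and 150 mM ammonium sulphate, at 10⁷ cells per plate for eight days, with the wild type at each level to show that the salt is tolerated. Colonies will be restreaked on the medium that produced them and sequenced. Heritable growth at any level counts as a bypass. Otherwise I'll record only that none was found at these concentrations.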